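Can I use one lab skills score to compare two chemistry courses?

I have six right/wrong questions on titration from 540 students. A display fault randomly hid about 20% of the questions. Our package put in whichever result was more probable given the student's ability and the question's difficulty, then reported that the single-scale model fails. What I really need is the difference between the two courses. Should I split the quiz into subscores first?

Best answer: Hold off on splitting, because the package may have manufactured that failure. Always choosing the likelier result makes a 60% chance into a certainty. With a fifth of the cells treated that way, a Rasch fit test such as Q1 can reject a correct model about half the time or more. Neither refitting nor the randomness of the fault protects you.

Reset the hidden questions to missing, estimate the model by marginal maximum likelihood, and test again, checking also the students who saw all six. If fit is acceptable and the questions behave alike in both courses, estimate your difference by adding course as a predictor of latent ability.

Should other software need filled cells, randomly award a correct result with probability 1/(1 + exp(difficulty − ability)) for students with four or more responses.

The size of the effect is not well established across designs. Check yours by simulating quizzes from the fitted model, hiding 20%, and counting rejections under each approach. Consider subscores only if the misfit exceeds what that explains.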